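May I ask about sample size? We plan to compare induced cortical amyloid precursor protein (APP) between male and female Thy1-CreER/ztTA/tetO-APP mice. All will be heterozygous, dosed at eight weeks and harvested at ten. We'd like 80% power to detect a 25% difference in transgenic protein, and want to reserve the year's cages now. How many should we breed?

Your calculation presumes that a string of linked components will deliver something to measure. Until they have run together, that is uncertain, since success with other partners doesn't rule out a complete stall with these.

The doubtful link here is ztTA. If it stalls, both sexes will have only endogenous APP, and no number of replicates will rescue the year's breeding. Its stronger promoter and better reporter results are no protection, as it can give no detectable cortical transgene in your combination. The cause is unknown and the evidence limited.

I'd substitute ROSA-LNL-tTA, which gives two to three times endogenous APP, and reserve only pilot cages for now. Use about four mice per group, including induced triples of each sex, untreated triples and nontransgenics. Confirm human APP with 6E10 against a positive lysate, and check the total with Y188. Once expression is established, use its mean and scatter to size the cohort.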